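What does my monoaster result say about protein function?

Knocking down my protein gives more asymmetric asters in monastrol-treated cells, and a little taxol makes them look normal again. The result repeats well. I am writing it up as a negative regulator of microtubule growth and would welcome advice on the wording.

Write that it is involved in spindle microtubule dynamics, and leave the direction open. Depleting a protein that promotes assembly can give exactly this phenotype, including the taxol rescue.

To decide, compare spindle regrowth after cold treatment in control and depleted cells, starting at time zero, and test whether the purified protein helps or hinders tubulin polymerisation. Slower regrowth together with enhanced polymerisation indicates a promoter, despite your asters.

Nobody knows how often the standard reading fails, and results differ among labs, so check yours by tracking EB3 comets during mitosis.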